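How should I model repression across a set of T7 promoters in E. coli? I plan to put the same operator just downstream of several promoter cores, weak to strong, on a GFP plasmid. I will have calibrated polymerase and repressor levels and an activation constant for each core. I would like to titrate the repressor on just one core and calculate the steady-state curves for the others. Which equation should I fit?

Best answer: T7 promoters still leak at saturating repressor, so plain competitive binding overestimates repression. The leak depends on the operator and grows with drive, x = T/K_A, polymerase level over the core's activation constant. Fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

where G is output and R is repressor. Share background β, amplitude α and exponent m, and fit K_R, n and δ per repressor and operator arrangement. Run a no-polymerase control. If output plateaus above it, keep δx and test a very different core. Reuse δ if that floor matches, and otherwise measure each core.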